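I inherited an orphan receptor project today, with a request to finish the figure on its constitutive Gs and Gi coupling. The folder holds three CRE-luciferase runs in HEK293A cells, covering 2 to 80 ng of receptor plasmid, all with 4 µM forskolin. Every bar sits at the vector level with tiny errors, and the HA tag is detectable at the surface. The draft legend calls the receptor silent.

Every run used the same forskolin concentration. That gives me one view of stimulation and inhibition combined. If this receptor drives both Gs and Gi, extra plasmid strengthens both, and those tiny errors could describe a very reproducible cancellation.

I need to shift the balance. After a forskolin calibration, I'll redo the titration with none, a submaximal dose and about 50 µM, dividing each reading by vector with equal DNA and treatment. A rise without forskolin that becomes a fall at the top would suggest two pathways. That pattern has only slim evidence behind it, so I want direct tests too.

I'll coexpress pertussis toxin S1 at the middle dose. If the bars now climb above matched vector, Gi/o was probably hiding Gs. Then I'll compare Gαs/olf knockouts with their parent, looking for stimulation to vanish and suppression to appear, provided forskolin still works well enough there. Known constitutive Gs and Gi receptors will check both manipulations, and dissociation BRET will check any coupling I find.

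Meanwhile, I'm changing the legend to “no net change at 4 µM forskolin.”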